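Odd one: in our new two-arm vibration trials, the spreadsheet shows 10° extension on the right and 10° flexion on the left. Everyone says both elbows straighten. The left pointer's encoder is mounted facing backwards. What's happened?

Almost certainly the backwards encoder is reversing the sign, so 10° of extension on the left is logged as flexion.

1. Move both pointers by hand 10° towards extension, checking against a protractor. Equal readings with opposite signs confirm it.
2. Reverse the left channel in software, or swap the A and B leads if it's a quadrature encoder, then repeat the check.
3. Keep the raw data and multiply the existing left changes from baseline by −1 in a new column. Absolute angles need reflecting about the calibration angle instead.

If the live readings agree, look for a reversed subtraction in the spreadsheet, such as baseline minus test on just one side. Either way, the trials won't need repeating.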